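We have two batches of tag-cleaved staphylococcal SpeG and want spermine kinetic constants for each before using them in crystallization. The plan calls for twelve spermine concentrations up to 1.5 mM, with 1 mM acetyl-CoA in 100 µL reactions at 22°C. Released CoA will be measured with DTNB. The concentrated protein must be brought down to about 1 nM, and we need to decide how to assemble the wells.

Each well reports v = kcat·E·Sⁿ/(Kⁿ + Sⁿ), where E is enzyme concentration, S is spermine concentration, K is its half-saturating value, and n describes cooperativity. Spermine also binds between subunits and alters their assembly, so these parameters can depend on the enzyme's history.

Enzyme diluted in plain buffer and added last begins with those sites empty. If spermine must activate it during the measurement, raising S supplies both more substrate and more active enzyme, which can bend a hyperbola into a sigmoid. Efficiency is kcat/K, so lowering kcat and raising K by a few tens of times each understates it about a thousandfold.

It follows that spermine binding should precede the clock. Store enzyme with 4 mM spermine, prepare a 40× stock with 0.4 mM, and dilute twentyfold into twice each final concentration. Carryover adds 0.4 mM/40, or 10 µM, to S. Pre-incubate 50 µL until further waiting leaves rates unchanged, then add 50 µL of 2 mM acetyl-CoA, limiting consumption to about 10%.

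This mechanism remains unproven, so measure priming's contribution against otherwise identical unprimed wells.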